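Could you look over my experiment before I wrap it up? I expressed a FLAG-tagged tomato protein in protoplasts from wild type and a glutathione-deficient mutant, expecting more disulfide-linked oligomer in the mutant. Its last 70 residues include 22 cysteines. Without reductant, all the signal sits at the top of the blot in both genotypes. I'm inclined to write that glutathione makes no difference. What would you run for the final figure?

Your wild type has no monomer left, so the mutant has no room to look more oligomeric. With that many cysteines, it could carry extra links per subunit and migrate identically. Breaking only some bonds should expose this, as sparsely linked subunits come loose earliest.

Make new lysates without reductant, adding 100 mM N-ethylmaleimide to block disulfide formation during extraction. That alone might restore some monomer, in which case you can compare non-reduced lanes.

Otherwise, split each lysate into SDS buffer with 0, 1, 4, 10 and 30% final β-mercaptoethanol. Those doses are a starting guess, but keep the upper ones, since your protein may survive the customary 4% as oligomers. Match protein concentrations and heat everything at 98°C for ten minutes. Run the genotypes side by side at each dose, transfer the wells too, and calculate oligomer/(monomer + dimer + oligomer).

For the figure, fix a dose where wild type clearly shows both forms and repeat with independent preparations. Describe any difference as altered resistance to reduction, since this won't give the oligomer fraction inside cells.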